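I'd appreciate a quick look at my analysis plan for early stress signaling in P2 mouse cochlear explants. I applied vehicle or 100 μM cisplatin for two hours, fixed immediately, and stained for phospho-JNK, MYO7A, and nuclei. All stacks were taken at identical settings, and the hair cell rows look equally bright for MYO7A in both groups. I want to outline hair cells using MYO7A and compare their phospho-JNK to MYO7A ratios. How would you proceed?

Your plan is reasonable. MYO7A becomes a poor reference when cisplatin has had time to deplete it, probably by inhibiting new protein production. After a full day at 500 μM, intact cells can be nearly invisible and must be located by phalloidin and nuclear shape. You fixed at two hours, however, and MYO7A holds steady for about four even at much higher doses. Your evenly bright rows fit that expectation.

1. Select equivalent cochlear regions from coded, unsaturated stacks.
2. Build hair cell masks with one MYO7A threshold for both groups, checking in side view that they exclude supporting cells.
3. Measure both channels within each mask and subtract their respective backgrounds.
4. Divide corrected phospho-JNK by corrected MYO7A, treating inner and outer hair cells separately.
5. Average within explants and compare treatments using animals as the independent replicates.

Show the MYO7A values beside the ratios to document a stable denominator, as you would for any reference signal. Your existing images are sufficient, and this question calls for no washout or structural recount.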